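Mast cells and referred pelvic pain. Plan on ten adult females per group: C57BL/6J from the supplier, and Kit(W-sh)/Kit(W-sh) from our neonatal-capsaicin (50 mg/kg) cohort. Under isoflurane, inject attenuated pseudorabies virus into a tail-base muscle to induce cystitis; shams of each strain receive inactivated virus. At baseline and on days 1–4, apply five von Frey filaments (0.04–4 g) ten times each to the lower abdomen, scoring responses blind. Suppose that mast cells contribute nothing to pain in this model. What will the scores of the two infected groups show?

The virus travels along nerves to the spinal cord and provokes neurogenic bladder inflammation. Referred abdominal hypersensitivity then depends heavily on bladder sensory fibres, many of which express TRPV1. Neonatal capsaicin at 50 mg/kg permanently destroys most of these TRPV1-bearing C fibres, and only our mutants received it.

Could the mutants be unable to show visceral pain at all? The Kit(W-sh) mutation alone should not prevent it, but the capsaicin treatment largely will. Infected C57BL/6J mice should respond increasingly over days 1–4, while infected mutants should stay much nearer their baseline and their shams, even though mast cells contribute nothing. Surviving myelinated fibres can preserve ordinary responses to the filaments, so a normal baseline would not be reassuring. The shams cannot expose the problem either, since they have no cystitis.

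The scores would therefore mimic a requirement for mast cells. Use mutants that never received capsaicin, ideally with wild-type littermates, and test any remaining deficit by restoring mast cells.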